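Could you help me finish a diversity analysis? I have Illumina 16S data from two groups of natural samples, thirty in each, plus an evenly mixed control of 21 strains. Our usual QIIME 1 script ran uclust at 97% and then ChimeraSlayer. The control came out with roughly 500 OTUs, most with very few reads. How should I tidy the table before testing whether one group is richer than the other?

Find out where the control's surplus comes from, and expect to replace uclust. It can produce hundreds of false OTUs, and ChimeraSlayer can miss chimeras with similar or multiple parents. Simply tightening a filter until 21 remain would spare your abundant control strains while stripping rare organisms from the real samples.

Check that all 21 strains are present, then align pieces of the extra sequences to their references. Patchwork matches point to chimeras, and matches to your other libraries suggest contamination. If light filtering leaves a several-fold excess, rerun all libraries through UPARSE, mothur or a denoiser, taking out PhiX and other non-16S reads first.

By light filtering, I mean deleting OTUs totalling one or two reads, followed by those below 0.00005 times the table's total. With group names concealed, count what each sample keeps at several values around that conventional figure. Go lower if you lose believable OTUs that are plentiful in a few samples.

Finally, rarefy to one depth and see whether the group difference holds at each value. Report it as relative richness.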